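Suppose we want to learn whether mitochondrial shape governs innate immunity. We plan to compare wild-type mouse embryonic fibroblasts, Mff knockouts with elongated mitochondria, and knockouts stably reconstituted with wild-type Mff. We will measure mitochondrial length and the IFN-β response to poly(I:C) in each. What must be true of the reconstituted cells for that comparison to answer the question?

Begin with what produces each measurement. A total-Mff band requires protein. Fragmentation reflects fission activity. Restored IFN-β induction requires Mff that can support antiviral signaling.

These properties come apart at S146, an AMPK site numbered according to isoform 8. Stable phosphomimetic S146D produces fission without cytokine rescue. Non-phosphorylatable S146A produces cytokine rescue without evident fission. Shape therefore cannot certify signaling.

Nor can a wild-type sequence. In one stable add-back at least, wild-type Mff is expressed but heavily phosphorylated at S146, and consequently fails to restore cytokines. Such cells respond like the knockout, inviting the false inference that Mff is dispensable.

It follows that the acceptance test must be induction itself. Because the wild-type response fades and the gap may be hidden by 24 h, the test must also be early.

1. Transfect wild-type, empty-vector knockout and reconstituted cells with low-molecular-weight poly(I:C) at 1 µg/mL.
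2. At 8 h, divide each line's normalized IFN-β mRNA by that of its unstimulated wells.
3. Retain any add-back, stable or otherwise, whose induction clearly exceeds the knockout's and moves toward wild type.
4. Diagnose a failure by blotting phosphorylated and total Mff. Treat wild-type cells for 2 h with 2 mM AICAR as the high reference or 20 µM compound C as the low one. Partial phosphorylation is compatible with rescue and no cutoff exists, so this cannot replace step 3.
5. Rebuild a failed control and repeat the test. The default is transient, unselected wild-type Mff, which is only partly phosphorylated, with empty vector bringing DNA to 1.25 µg per well. For stable cells, transfect 1.25 µg of S146A plasmid per well of a six-well plate, wait 24 to 48 h, and apply 2 µg/mL puromycin for about 10 days.

Our question concerns both shape and signaling, and S146A does not visibly restore fission. We therefore choose transient wild-type Mff, verified at 8 h, as the reference rescue, and score mitochondrial length as a separate outcome.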